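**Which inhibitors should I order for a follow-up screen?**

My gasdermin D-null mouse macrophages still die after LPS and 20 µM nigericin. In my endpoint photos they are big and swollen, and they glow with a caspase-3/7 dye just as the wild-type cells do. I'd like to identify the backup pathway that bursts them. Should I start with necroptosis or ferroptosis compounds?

**Best answer:** Hold the order, because you may be looking at apoptosis. Nigericin can make these cells appear necrotic while apoptotic caspases are working, probably by disturbing their water balance.

Switch to 5 mM ATP, add propidium iodide (PI), and film them, including an NLRP3-inhibited control. Pyroptotic cells glow with your dye too, so calculate PI onset minus caspase signal onset. Shrinkage and fragmentation with a lag clearly beyond wild-type values point to apoptosis, even if rupture follows. Labs have had mixed results, so verify this against nigericin before choosing compounds.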